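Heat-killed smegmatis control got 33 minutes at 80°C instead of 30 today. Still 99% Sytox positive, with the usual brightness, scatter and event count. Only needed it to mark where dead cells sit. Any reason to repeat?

No, there's no need to repeat it. Three extra minutes at 80°C won't matter for marking where dead cells sit, and your usual brightness, scatter and event count show that the control did its job. Note the actual time and use it as normal.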